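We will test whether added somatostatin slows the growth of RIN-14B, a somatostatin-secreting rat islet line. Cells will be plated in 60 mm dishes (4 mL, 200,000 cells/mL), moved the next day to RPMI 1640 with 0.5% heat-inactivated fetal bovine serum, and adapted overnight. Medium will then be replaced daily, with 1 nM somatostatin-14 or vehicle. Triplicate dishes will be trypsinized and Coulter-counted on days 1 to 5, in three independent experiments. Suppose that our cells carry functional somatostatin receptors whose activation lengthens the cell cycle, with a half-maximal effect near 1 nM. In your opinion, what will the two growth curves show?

Let's start with the dose. At 1 nM, we get about half the maximal effect, provided the controls see little hormone. But these cells make somatostatin, so we should ask whether they could saturate their own receptors between feeds.

We have 800,000 cells in 4 mL, where 1 nM is 4 pmol, or about 6.5 ng. With simple binding, a background of 0.1 nM gives us 9% of the maximal effect in controls and 52% in treated dishes. Even a steady 1 nM background leaves 50% against 67%. To erase the gap, we need several nanomolar for most of each day, meaning tens of nanograms of intact peptide per dish. We haven't measured secretion, but that is a lot to ask of a modest number of unstimulated tumour cells, which generally make far less hormone than primary islet cells. We also reset the background every day, so it could narrow the gap as the dishes fill, but probably won't close it.

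Could our added peptide disappear too quickly? Cell peptidases will remove some, but low, heat-inactivated serum and daily dosing limit the loss, and the same enzymes clear the secreted hormone.

So we expect curves that start together and gradually separate, with somatostatin below vehicle, most clearly on days 3 to 5. Both should rise fairly slowly in 0.5% serum. As a rough illustration, if controls double twice and treatment lengthens the cycle by a quarter, we finish with about 25% fewer treated cells.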